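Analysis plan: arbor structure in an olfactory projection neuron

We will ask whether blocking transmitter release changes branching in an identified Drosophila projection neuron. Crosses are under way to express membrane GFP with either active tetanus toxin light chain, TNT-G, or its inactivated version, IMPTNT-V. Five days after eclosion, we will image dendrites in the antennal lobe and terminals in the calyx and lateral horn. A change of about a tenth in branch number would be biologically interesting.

1. We will add flies carrying only the driver and reporter, matched in genetic background to both toxin lines. This is the most important design choice. IMPTNT-V can slightly alter branching and may retain activity, so agreement between the toxin lines could mean that neither changed the arbor or that both did. If microscope time runs short, we will drop the calyx and keep all three genotypes.

2. We will trace one unambiguously labeled cell per fly and count dendritic and presynaptic branch points separately, because gains in one compartment could cancel losses in the other.

3. For each region, we will calculate the means R (reporter only), I (IMPTNT-V) and T (TNT-G). We will report the total change, T − R, the control's own effect, I − R, and the additional effect of active toxin, T − I, each with a 95% confidence interval.

4. We will examine I − R first, and call the control neutral only if the whole interval falls within plus or minus 10% of R. A wider interval that includes zero leaves neutrality unresolved. If I lies between R and T, we will state that T − I may understate the effect. If both lines shift equally, we will list residual activity and nonspecific effects as possible explanations.

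5. We will compare reporter brightness across genotypes, since faint labeling can make thin branches disappear.

6. We will repeat the experiment with the potassium channel Kir2.1 before attributing any change to lost activity. Tetanus toxin disrupts vesicle trafficking and could impair axon growth directly. Dominant-negative Shibire shares that weakness.

Evidence that IMPTNT-V affects branching is limited to one cell type, and the cause is unknown. We will therefore apply no outside correction and rely on the shift measured in our own neuron.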